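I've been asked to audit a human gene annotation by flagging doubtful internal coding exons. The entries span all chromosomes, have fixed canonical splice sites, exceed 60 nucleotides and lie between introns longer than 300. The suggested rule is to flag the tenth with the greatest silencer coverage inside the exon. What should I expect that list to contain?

I'd be applying one threshold to things drawn from many backgrounds. A rule like that catches whatever lives where the baseline is high, along with the oddities it was meant to find. It also misses oddities where the baseline is low.

For me, the baseline is the silencer content of the nearby introns. So I expect some false entries on the list, mixed with sound exons from silencer-heavy regions. Meanwhile, false entries in silencer-poor regions will pass. I could end up recommending that good annotations be deleted.

The useful fact is that real exons are usually depleted of silencers relative to their own introns, and most pseudo-exons aren't. I'll flag on that instead. De will be the covered fraction of the exon, less three bases per end. Di will come from two pooled 100-base intronic windows, set back 20 bases upstream and 6 downstream. My score is (De − Di) / max(De, Di).

Young or rarely included exons show less contrast, so a flag will only mean checking transcript evidence. I'll start by flagging scores above −0.22, and tune that cutoff by cross-validation on known exons and pseudo-exons.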